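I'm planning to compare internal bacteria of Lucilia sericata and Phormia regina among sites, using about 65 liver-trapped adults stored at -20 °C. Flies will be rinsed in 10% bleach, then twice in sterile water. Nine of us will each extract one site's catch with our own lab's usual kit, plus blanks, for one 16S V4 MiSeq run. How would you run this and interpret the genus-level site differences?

Let's draw nine boxes for the sites and write the person and kit under each. Every site has its own extraction workflow, so site and processing are completely confounded. Kits differ in how well they break bacteria open, especially with versus without bead beating. We could recover plenty of tough Gram-positive genera such as Enterococcus or Lactobacillus in one lab, and mostly easily lysed Providencia or Proteus in another, from identical flies. These biases can shift relative abundances severalfold, easily matching the site differences we hope to find.

Do the blanks rescue us? They reveal reagent and handling contaminants, which matter most in flies carrying few bacteria. But a blank contains no cells to lyse, so it cannot reveal extraction bias. One MiSeq run only standardises a later step, and no statistical adjustment can separate two labels that always occur together.

We also have only about seven flies per site, or three or four per species if catches are balanced. Since individual flies vary considerably, an uneven species mix could resemble a site effect, and we should expect to resolve only large differences.

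So we should change the allocation before extracting. Ideally, we send the frozen flies to one lab and use one kit lot, with the same bleach timing, rinses and bead beating, randomising sites and species across batches. If all nine people must participate, we give each a mixture of sites and species and the same kit and protocol. Each batch gets a blank and a whole-cell mock community or shared fly homogenate. We then test site while accounting for species and batch, reading consistent genus differences as differences among the trapped flies at those sites. If we keep the original plan, apparent site clusters may well be lab clusters, and we cannot attribute them to location, although species comparisons within a site remain usable.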